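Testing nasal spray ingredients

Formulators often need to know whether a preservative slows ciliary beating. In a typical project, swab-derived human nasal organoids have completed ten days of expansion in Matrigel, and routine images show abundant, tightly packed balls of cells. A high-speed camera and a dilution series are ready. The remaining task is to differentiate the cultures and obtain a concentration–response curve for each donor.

Open the lumens before differentiating, because solid nasal organoids switched directly may provide almost no beating to measure. Give four days of Advanced DMEM/F-12 with nothing except HEPES, GlutaMAX and penicillin/streptomycin (1% each), replaced after two days. Once cavities have enlarged, use complete PneumaCult-ALI containing 10 µM DAPT, renewed every second day, and expect cilia for dosing after 6–10 days. Laboratories report inconsistent benefits, and effects on beat frequency are unknown. Check against a direct switch first, then prepare preservative and vehicle wells identically.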